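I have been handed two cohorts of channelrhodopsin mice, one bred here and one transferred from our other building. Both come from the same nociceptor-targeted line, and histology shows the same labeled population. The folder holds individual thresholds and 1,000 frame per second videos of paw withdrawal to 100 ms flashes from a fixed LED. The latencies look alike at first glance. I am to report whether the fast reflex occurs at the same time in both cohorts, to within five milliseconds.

Do I need any more recordings? Similar flash responses can mislead when the opsin sits in different sensory populations. Sudden light makes the fibers fire together, and differences may emerge only under a slow ramp, sometimes as erratic timing within a mouse. Here, though, both cohorts express it in the same population, and I am being asked about millisecond reflex timing. A sharp onset gives me exactly the time zero I need. I will use the existing flashes.

I will start by confirming that spot size and frame rate match across sessions, then select trials at matching increments above each animal's threshold. Intensity affects latency, so that matching deserves the most care.

With cohort labels hidden, I will mark the first illuminated frame and the first frame of paw movement. Each intervening frame interval is one millisecond. I will exclude trials in which the light missed or the paw was already moving, and keep a separate count of nonresponses.

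Next I will draw the latency histogram. If it has fast and slow clusters, I will split it at the trough, probably near 75 ms, using the same boundary for both cohorts. I will report the share and latency of each cluster, because an overall mean could shift merely through a change in their proportions.

Then I will take each mouse's median fast latency, plot cumulative distributions with individuals marked, and look for drift over the session. The sample size is the number of mice.

Finally, I will estimate the cohort difference in those medians with a confidence interval. If the whole interval lies within five milliseconds of zero, I will report that the timing agrees to the requested tolerance. If it lies wholly beyond that margin, I will report a difference, and if it straddles the margin, I will call the result inconclusive.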